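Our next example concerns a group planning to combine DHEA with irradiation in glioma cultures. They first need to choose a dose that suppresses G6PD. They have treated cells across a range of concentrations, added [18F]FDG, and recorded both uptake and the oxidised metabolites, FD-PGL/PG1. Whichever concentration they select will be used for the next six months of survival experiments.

Most people would plot the metabolite against dose and look for the point where it halves. They might keep escalating until the cells were dying, because a concentration that blocks most glucose-6-phosphate oxidation can increase FD-PGL/PG1 and tracer uptake. Switching to G6PDi-1 may produce the same rise.

You must therefore validate the readout before choosing a dose. Titrate the drug in lysates twice, once against glucose-6-phosphate and once against FDG-6-phosphate, including drug-free controls. Use 30 mM substrate with 0.6 mM NADP+, and read at 340 nm.

Then deplete G6PD and H6PD individually in living cells, confirm by blotting both after about three days, and give tracer for an hour at physiological glucose. If G6PD depletion lowers the peak, H6PD depletion scarcely moves it, and DHEA raises it, the peak depends on G6PD but cannot measure inhibition by this drug. Base the dose on native-substrate measurements instead.

Support for this pattern is sparse and inconsistent across laboratories, so test it in the glioma cells themselves.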